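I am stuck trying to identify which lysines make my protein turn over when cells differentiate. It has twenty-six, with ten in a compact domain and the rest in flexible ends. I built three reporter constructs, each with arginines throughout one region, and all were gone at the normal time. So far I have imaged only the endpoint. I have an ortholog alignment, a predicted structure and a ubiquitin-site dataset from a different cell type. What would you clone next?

I would clone single-site mutants, including sites in the compact domain. Changing ten residues together can conceal the stabilization that one would give alone. Arginine keeps the charge, but it is not always harmless. The evidence for this concealment is limited and its cause is unsettled, so treat the domain as unresolved and work through the following plan.

First, rank the lysines using your ubiquitin-site dataset, which is useful despite the different cell type. If it misses your protein, fall back on conserved, exposed residues. If you have about ten candidates and cannot rank them, test each one.

Second, put each leading substitution into the wild-type sequence, and also build one small set. Let the set span regions, with as few changes in the compact domain as possible. Do not drop a candidate because its regional mutant disappeared. Avoid starting from a lysine-free version, which could hide the effect in the same way.

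Third, image before differentiation and in any cells that ordinarily retain the protein, always beside wild type. An empty endpoint cannot distinguish timely degradation from a protein that hardly accumulated. Normal early brightness is reassuring, but it does not prove that nothing is concealed.

Fourth, record the fraction of positive cells at a matched stage for every independent line. Look for persistence across lines, and be wary of an occasional bright one. If you work in reproductive tissue, make expression inducible, since stable variants can abort plant gametophytes.

Fifth, divide any persistent set into its suspected site and everything else. If only the suspected site preserves the signal, you have located the effect. Should every single mutant fail, test pairs or triples for redundancy.

Finally, verify localization. If the protein binds chromatin, use photobleaching recovery to exclude tighter binding. Describe the residue as controlling degradation until biochemistry in your cells shows that it accepts ubiquitin.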